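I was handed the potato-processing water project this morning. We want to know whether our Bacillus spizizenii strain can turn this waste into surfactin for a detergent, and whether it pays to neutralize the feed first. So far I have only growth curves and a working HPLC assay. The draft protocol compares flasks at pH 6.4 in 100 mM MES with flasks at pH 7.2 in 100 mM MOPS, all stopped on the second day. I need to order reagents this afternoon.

My titers will come from cells responding to buffer, acidity and age together. MES can depress B. subtilis lipopeptides severalfold, so I could credit neutralization for merely removing MES. I will order MOPS, use it alone at 100 mM for both conditions, and live with slightly greater drift.

Surfactin may build late, so I will log it with pH and biomass every 12 hours for three days, or longer if it keeps rising. The effect is unproven in our strain and feed, but extra MES flasks at 6.4 would test it.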